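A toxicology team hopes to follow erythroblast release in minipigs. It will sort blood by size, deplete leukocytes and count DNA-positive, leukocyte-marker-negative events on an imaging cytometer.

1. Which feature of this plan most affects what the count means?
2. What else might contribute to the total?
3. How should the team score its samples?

1. Erythroblasts are defined by exclusion, yet DNA staining does not establish an intact cell.

2. Bare nuclei are a candidate. They form about half the nucleated background in healthy human blood after chip-based sorting and depletion. Their share in pigs is unsettled.

3. Inspect about 100 marker-negative events from healthy pigs. If many lack cytoplasm, as the human pattern suggests, confirm that concanavalin A selects them. Tally concanavalin A-positive, lineage-negative nuclei separately, and count erythroblasts only by a pig-reactive erythroid marker.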